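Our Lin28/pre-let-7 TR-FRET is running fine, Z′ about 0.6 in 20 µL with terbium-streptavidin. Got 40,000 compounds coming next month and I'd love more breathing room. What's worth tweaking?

A steady 0.6 is already screenable, but I'd look for extra room in dispensing precision first. Try these in order on plates split between high and low controls:

1. Premix the terbium-streptavidin with its biotinylated partner, keep reagent additions at 5 µL or more, and spin before reading.
2. Include 0.01% Tween-20 and 0.05% RNase-free BSA to limit sticking.
3. Optimize read height and double the flashes to reduce counting noise.
4. Try terbium-streptavidin and acceptor at half and twice their current levels, since excess adds background. Avoid raising Lin28 or RNA, which can hide weak inhibitors.
5. Read at 30, 60 and 120 minutes, then screen on the plateau.

If you reach 0.7, stop and rehearse a full-length run with DMSO, then reserve single reagent lots for the whole library.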